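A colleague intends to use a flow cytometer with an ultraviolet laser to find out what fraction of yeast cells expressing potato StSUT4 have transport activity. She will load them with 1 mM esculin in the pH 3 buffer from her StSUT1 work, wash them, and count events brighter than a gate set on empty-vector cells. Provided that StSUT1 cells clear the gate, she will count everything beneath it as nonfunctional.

A cell crosses the gate only when the esculin it has accumulated lifts it above background. That is decided during loading, before the cytometer sees anything. Yeast with functional StSUT4 can remain at vector level in 1 mM esculin, so this plan could count working cells as failures. StSUT1 offers no protection, since that high-affinity transporter performs well under the same conditions.

The main change is to load with 8 mM esculin. She should dissolve it completely in 25 mM citrate at pH 5, which suits SUT4 better than pH 3, shake for 60 minutes at 30 °C, and wash twice. The gate must come from vector cells given that same solution.

Findings are not uniform across labs, so her first session should compare StSUT4, StSUT1 and vector at 1 and 8 mM, with no competitor, 20 mM sucrose or 20 mM sorbitol. Specific uptake will fall much further with sucrose. I would approve counting at the lower of the concentrations that give a sucrose-sensitive shift beyond the vector population.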